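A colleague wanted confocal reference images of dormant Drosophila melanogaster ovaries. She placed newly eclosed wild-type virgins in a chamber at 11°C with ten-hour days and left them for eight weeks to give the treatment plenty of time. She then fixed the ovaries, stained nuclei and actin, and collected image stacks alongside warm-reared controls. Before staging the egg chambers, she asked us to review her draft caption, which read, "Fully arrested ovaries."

Eight weeks of cold does not justify that caption, because deep arrest is temporary. Under these conditions, roughly half of females carry yolk within a week or two, the fewest do near three weeks, and about half do again by six to nine weeks while still cold. Her stacks probably capture weakening arrest. Any yolk in them would not, by itself, mean that the chamber failed.

She should label the existing images by duration and start another cohort, fixing four independent groups of about ten at 0, 1, 2, 3, 4, 6 and 9 weeks. She should search both ovaries completely, since one chamber at stage 8 or later makes a female positive, and record the leading stage and any degeneration. Plotting positive females divided by females examined will show which date should supply her reference images. Rewarming spare flies at three weeks should yield some mature eggs within a week, confirming reversibility.

If microscope time allows only one date, three weeks is the best starting choice. That estimate comes from a single laboratory, so it remains provisional until checked in her strain.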